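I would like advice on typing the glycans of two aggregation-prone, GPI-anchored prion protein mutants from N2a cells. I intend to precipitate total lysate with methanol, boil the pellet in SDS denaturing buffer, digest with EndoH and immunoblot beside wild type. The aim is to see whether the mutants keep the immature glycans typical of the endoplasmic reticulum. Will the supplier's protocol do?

Yes, it will. These kinds of mutants need special handling when anchorage is tested in Triton X-114, because some stay partly aqueous despite being anchored. That assay uses 3 M guanidine hydrochloride, followed by a phase separation to remove it before digestion with the phospholipase PIPLC. You are precipitating total protein and digesting glycans, so neither the partition nor that enzyme enters your experiment.

Dissolve the pellet thoroughly in the supplier's denaturing buffer and heat for ten minutes at 100°C. Cool it and divide it into three portions. Give one EndoH, one no enzyme and one PNGase F, using the recommended buffers and adding NP-40 to the PNGase F reaction to counter the SDS. Incubate at 37°C for the recommended time and run the portions side by side.

Bands that fall to the deglycosylated position with EndoH carry high-mannose or hybrid glycans, consistent with incomplete Golgi processing. Bands that shift only with PNGase F carry complex glycans. Run the standard digestion on both mutants, with wild type as your mature reference.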